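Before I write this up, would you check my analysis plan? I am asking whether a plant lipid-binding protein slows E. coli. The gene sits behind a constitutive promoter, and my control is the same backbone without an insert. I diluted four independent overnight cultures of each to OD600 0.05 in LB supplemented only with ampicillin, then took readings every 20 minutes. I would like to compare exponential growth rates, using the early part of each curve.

Your plan is sound. Early growth data can mislead when anhydrotetracycline is added at inoculation to cells with a tet-inducible plasmid. Even the empty vector can then slow growth and mask the protein's effect, which is a reason to postpone induction in that system. Your promoter is constitutive and your medium contains no inducer, so that concern does not apply.

Subtract the medium blank and plot ln(OD600) against time for each culture. Select the straight portion by the same rule throughout, leaving out any lag, the approach to stationary phase, and readings outside the photometer's linear range. The fitted slope is the growth rate, µ, and the doubling time is ln(2) / µ.

Compare the four construct slopes with the four control slopes, for example with Welch's t-test, and report the difference with its confidence interval. Each independent culture counts as one replicate. Confirm that the protein is present and that the cells have a similar shape in both strains. A lower rate for the construct then supports a growth cost of expressing it.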